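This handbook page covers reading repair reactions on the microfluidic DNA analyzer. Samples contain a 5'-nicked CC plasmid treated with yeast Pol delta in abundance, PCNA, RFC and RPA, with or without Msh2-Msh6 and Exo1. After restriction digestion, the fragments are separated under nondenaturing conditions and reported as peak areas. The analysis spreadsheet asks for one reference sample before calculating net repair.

Msh2-Msh6 in slight molar excess over PCNA trimer nearly eliminates Pol delta strand displacement, whatever instrument reads the products. This requires PCNA interaction but not mispair binding.

1. Choose Msh2-Msh6 without nuclease as the reference, because the polymerase-only sample would subtract signal that has already been suppressed.
2. Expect product peaks to vanish with Msh2-Msh6 and return with Exo1. Confirm suppression by restoring the reference's peaks with extra PCNA.
3. Integrate mature product separately, because displacement leaves a flap that slows one fragment. Check against a gel that your chip resolves this shift.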